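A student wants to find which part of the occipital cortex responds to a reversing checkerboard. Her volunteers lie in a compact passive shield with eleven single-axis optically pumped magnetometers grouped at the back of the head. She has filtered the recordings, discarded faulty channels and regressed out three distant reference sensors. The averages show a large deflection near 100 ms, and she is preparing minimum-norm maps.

**1. How should she add the key step, first-order homogeneous field correction?**

She should provisionally multiply data and lead field by I − N pinv(N), where N's rows are the n sensors' unit orientations, then whiten at rank n − 3. Regression alone can leave enough interference to misplace sources.

**2. Would a halved deflection mean failure?**

No, because noise may shrink even more.

**3. What decides whether it stays?**

She compares |peak mean − baseline mean| / baseline standard deviation on identical trials, corrected and uncorrected. Improvement across volunteers, with a plausible occipital maximum, justifies keeping it.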